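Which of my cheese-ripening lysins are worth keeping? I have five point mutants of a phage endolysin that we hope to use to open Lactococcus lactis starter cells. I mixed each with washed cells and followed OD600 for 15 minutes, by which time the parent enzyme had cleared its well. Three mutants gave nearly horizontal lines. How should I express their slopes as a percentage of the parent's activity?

Rerun them for at least three hours before calculating anything. An impaired endolysin can sit for over an hour and then clear cells rapidly, so your horizontal lines may belong to active enzymes. Use equal concentrations and continue until the traces level off. Correct for decay in enzyme-free wells, then fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with upper and lower plateaus A1 and A2, midpoint t0 and width τ. Report lag, t0 − 2τ, separately from maximal rate, (A1 − A2)/(4τ). Three hours is a thinly supported guideline, so let your slowest mutant set future run lengths.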